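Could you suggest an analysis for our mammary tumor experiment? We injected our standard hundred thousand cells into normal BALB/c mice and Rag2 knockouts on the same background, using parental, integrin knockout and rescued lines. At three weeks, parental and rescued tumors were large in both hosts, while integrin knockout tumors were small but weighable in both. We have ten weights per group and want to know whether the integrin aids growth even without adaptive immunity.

Go ahead with the standard comparison. Lower doses would be needed if the lines had grown equally in the Rag2 knockouts, since a permissive host can let a weak line catch up. Yours already separate there at the standard dose.

Within that host, subtract mean log10 knockout tumor weight from mean log10 parental weight, report a confidence interval, and compare the rescued line likewise. A clear gap with rescue shows that the integrin aids growth without adaptive immunity. It leaves an additional role in immune escape possible.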